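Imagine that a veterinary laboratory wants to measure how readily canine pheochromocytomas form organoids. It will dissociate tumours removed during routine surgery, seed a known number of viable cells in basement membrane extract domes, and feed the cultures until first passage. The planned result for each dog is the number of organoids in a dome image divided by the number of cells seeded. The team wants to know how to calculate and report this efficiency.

Start with how a structure enters the count. It must form, remain in the well through feeding, and lie within the imaged region.

Let S be the number of viable cells seeded. Let I be the number of new organoids inside the original dome outline, and O the number outside it. The efficiency for the well is

E = (I + O) / S.

A dome image supplies only I / S. It therefore falls short by O / S, and nothing in that image reveals the size of O.

The planned calculation thus assumes that O is zero. In first platings of adult human pheochromocytoma, organoids emerge outside the dome from about two weeks or later, while cells inside often contract into a dense cluster. Whether dog tumours behave this way is not established, which is a reason to measure O.

1. Scan a few whole wells from each dog at plating, wall to wall at 4×, covering the floor and dome depth. Record the dome outline and existing aggregates.

2. Rescan weekly until first passage, since an early empty floor does not exclude later growth.

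3. Feed gently from a clear spot, and inspect the removed medium before discarding it. A discarded organoid drops out of every later count.

4. Count I and O using one size threshold, excluding the original aggregates. Record dense clusters as a separate number, C, so that a contracted mass is not scored as an organoid.

5. If any organoids arise outside, use whole-well counts for that culture. At harvest, retain the medium, rinse the floor, dissolve the dome and rescan, keeping both organoids and clusters.

If growth stays inside throughout, dome-only imaging is appropriate for that dog and passage, and I / S is the efficiency. Otherwise, report (I + O) / S, with I, O and C listed beside it.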